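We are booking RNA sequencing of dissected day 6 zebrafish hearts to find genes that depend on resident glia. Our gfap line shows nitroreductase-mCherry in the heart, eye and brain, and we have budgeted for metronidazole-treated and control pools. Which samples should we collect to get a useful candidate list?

Collect hearts from larvae given metronidazole or vehicle by caudal vein injection during days 3 to 5. Bathing would mix responses to central glial death into your list. The heart receives injected drug before dispersal, so heavy overall dilution need not prevent ablation, while the amount entering neural tissue can remain too low to kill. Before dissection, compare background-corrected mCherry between groups, looking for depleted hearts and preserved retinas. Lower the dose if both dim. Sparing has limited support, so check brains before committing pools to sequencing.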